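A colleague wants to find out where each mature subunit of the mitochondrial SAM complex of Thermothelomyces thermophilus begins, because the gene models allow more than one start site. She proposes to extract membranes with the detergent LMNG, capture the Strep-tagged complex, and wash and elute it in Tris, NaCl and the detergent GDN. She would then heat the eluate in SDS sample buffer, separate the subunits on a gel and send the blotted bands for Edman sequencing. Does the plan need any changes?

The plan is sound, and her ordinary buffers will do.

A reviewer might pause over this combination of protein and detergents. When T. thermophilus SAM is extracted in LMNG or GDN and purified in GDN, it forms artificial dimers, and 200 mM arginine from extraction through affinity elution shifts it toward single complexes. That matters when the intact particle is being studied, as in cryo-electron microscopy.

Here, though, the sample is heated in SDS before anything is measured. The complexes come apart into unfolded chains, and a chain begins with the same residues whether it came from a single complex or a pair. Neither arginine nor a native gel would help answer her question.

She should work as follows.

1. Solubilize the membranes at 4 °C with fresh protease inhibitors, and spin out insoluble material. Preventing proteolysis deserves the most care, since a clipped chain presents a false starting point.
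2. Bind the extract to Strep-Tactin resin, wash in the planned buffer and elute with 2.5 mM desthiobiotin, keeping everything cold.
3. Denature the eluate promptly in reducing SDS sample buffer. Run it on a fully polymerized gel, loading enough to meet the sequencing facility's requirement for each subunit.
4. Transfer the proteins to PVDF membrane in a glycine-free buffer such as CAPS, because leftover glycine interferes with the first sequencing cycles.
5. Stain briefly with Coomassie, destain, rinse well with water and let the membrane dry.
6. Cut out each band with a clean blade and request about ten cycles.
7. Locate each read in the translated gene, allowing for removal of the initial methionine. If a strong band gives no read, its amino terminus may be blocked, so submit that subunit for peptide mass spectrometry.

I recommend that she go ahead with the purification as proposed.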